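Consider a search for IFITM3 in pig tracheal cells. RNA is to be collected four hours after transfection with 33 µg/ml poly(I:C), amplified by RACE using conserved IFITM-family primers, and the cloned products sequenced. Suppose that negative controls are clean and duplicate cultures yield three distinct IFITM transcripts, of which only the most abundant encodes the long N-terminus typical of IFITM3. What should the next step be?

I'll imagine that the abundant clone gets named pig IFITM3 and later proves to be something else. Clean negatives would have excluded contamination, and duplicate cultures would have shown reproducibility, but neither tells me which locus made the RNA. The mistake would have come when I assigned the name.

One route is a transcribed, intronless pseudogene. The IFITM family has many retrocopies, conserved primers could amplify them, and their RNA would resemble a spliced message. To fool me, though, such a copy would have to keep an intact reading frame and outnumber the real transcript in cells stimulated with poly(I:C). Retrocopies usually lack the parent's interferon-responsive promoter, while genuine IFITM3 is normally well expressed and inducible. Clone frequency is only a rough guide to abundance, but the real gene would also have to be missing from my products, since only one has the long N-terminus. I think that is unlikely.

The other route is a paralogue. Human IFITM2 also has the extended N-terminus, and IFITM genes have duplicated separately in different mammals. That feature therefore separates my candidate from IFITM1-like proteins better than it proves exact orthology. This could affect the name, although the clone would remain the obvious IFITM3-type candidate in these cells.

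I would take the abundant long transcript forward as the probable pig IFITM3. The immediate step is to align its full sequence, including the untranslated ends, to the pig genome, expecting two coding exons separated by an intron within the IFITM cluster near IFITM5 and B4GALNT4. If the assembly is ambiguous, genomic PCR across the predicted intron will help settle it. I would check for the conserved YxxΦ sorting motif and palmitoylation cysteines, then express the coding sequence to test endosomal localisation and restriction of viral entry.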